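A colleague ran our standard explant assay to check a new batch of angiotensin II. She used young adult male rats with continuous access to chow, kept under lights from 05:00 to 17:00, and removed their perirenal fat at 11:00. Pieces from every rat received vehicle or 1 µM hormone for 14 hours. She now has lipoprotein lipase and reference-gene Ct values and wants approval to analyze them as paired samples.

A hasty verdict could blame a good batch for unresponsive tissue. That danger arises when fat is taken after fasting, or at lights-on or mid-dark even from fed animals. Her fed donors were six hours past lights-on, so that concern does not apply, and I approve the analysis.

She should normalize each lipoprotein lipase Ct to its reference, take treated minus vehicle within each rat, and report 2^(−mean ΔΔCt) with a confidence interval. A value clearly below one indicates that the batch is active.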